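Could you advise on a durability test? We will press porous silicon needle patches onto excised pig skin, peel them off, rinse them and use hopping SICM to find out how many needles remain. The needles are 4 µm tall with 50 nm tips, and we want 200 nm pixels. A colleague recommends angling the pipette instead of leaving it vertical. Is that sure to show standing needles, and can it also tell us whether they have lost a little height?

Yes, an angled pipette shows standing needles of this kind. A vertical one can miss them completely at 200 nm per pixel, making a surviving array look as though the skin had stripped it bare. Small height losses are another matter, because nobody has established how accurately angled scans give dimensions.

Set both the pipette and its direction of hopping to about 33° above the patch. Allow hops exceeding 4 µm/sin 33°, or roughly 7.3 µm. Image an unused patch alongside the applied ones, choosing fields that have not already been probed.

Raw needles will look like steps, so apply slope correction and then rotation before scoring them. You will see only the sides facing the pipette, and each needle casts a shadow about 6 µm long. Score a neighbour's hidden lower shaft as unseen, without assuming it is damaged.

Report survival as the density of standing needles on applied patches divided by that on the unused patch, both scanned at 33°, and send matching pieces for electron microscopy to settle any shortening.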